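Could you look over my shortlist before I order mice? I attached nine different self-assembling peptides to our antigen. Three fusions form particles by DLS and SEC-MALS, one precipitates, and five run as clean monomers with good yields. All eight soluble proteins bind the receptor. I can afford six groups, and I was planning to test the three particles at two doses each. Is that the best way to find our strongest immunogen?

I would use one dose and spend the groups on unfused antigen, two particles and three apparent monomers. Only the precipitating construct has earned rejection. A fusion can look monomeric by both of your methods and still raise substantially better antibody responses, because size in dilute buffer need not reflect behavior in tissue.

To choose among the five, immobilize the receptor for surface plasmon resonance. Inject each fusion and unfused antigen at 200 nM for two minutes, then record fifteen minutes of dissociation, about six times each. Plot ln(R/R0) against time, where R/R0 is the fraction of response remaining since dissociation began. A shallower slope that stands out from replicate scatter hints at avidity. It is an unvalidated predictor, so let it promote candidates without eliminating any. Also favor varied peptide types with a record of assembling.

Give every group the same antigen boundaries, dose and adjuvant. Pick the winner from neutralization, antigen titers and anti-scaffold titers, and then see whether size or dissociation anticipated it.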